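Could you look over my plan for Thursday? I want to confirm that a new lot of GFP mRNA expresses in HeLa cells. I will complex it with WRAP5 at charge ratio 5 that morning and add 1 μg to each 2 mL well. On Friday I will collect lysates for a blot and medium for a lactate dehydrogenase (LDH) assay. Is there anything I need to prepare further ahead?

Mixing on Thursday is fine. Refrigerating assembled particles for a month is worth trying when the dose damages membranes, as around 2 μg per well can. Your 1 μg in 2 mL is normally harmless even when fresh, so you have no reason to wait.

Use 3 nmol of WRAP5 per well. Pipette the mRNA into the peptide, using equal volumes in 5% glucose, leave it for 30 minutes and sonicate for five. Give the cells four serum-free hours, then add serum to 10%. Collect at 24 hours, including untreated and fully lysed LDH controls.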